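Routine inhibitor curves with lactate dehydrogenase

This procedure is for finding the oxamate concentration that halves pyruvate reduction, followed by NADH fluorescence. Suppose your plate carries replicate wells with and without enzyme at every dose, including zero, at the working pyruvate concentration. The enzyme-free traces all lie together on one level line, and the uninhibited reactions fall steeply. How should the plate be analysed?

Ordinary blank subtraction fails when background drift overwhelms turnover, as it does for the enzyme AKR1C3 with etiocholanolone and indomethacin, where some blanks fade faster than the reactions. Your blanks are level and equally bright at every dose, so use it as usual.

1. Fit the early, linear slopes, because these represent initial rates.
2. Subtract each matching blank to remove the negligible background.
3. Divide by the uninhibited rate to put all doses on one scale.
4. Fit activity against log oxamate concentration and report the half-inhibitory value.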